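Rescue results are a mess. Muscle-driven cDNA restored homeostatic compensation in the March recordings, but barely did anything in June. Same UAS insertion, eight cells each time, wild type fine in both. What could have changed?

My first suspect is the cross, such as a driver stock that has lost its GAL4, nonvirgin mothers or misidentified balancer larvae. Plot June's cells by animal. A mixture of rescued and unrescued larvae suggests mixed genotypes, while uniform failure suggests a stock or expression problem. Cross the driver to UAS-GFP, verify the UAS stock by PCR, and reset with larval-visible balancers.

Next is summer temperature, since warmth increases GAL4 activity and excess protein can spoil a rescue. Rear at a logged 25°C and stain for the protein.

Eight cells from a few larvae can also disagree by chance, so March could be the outlier. Repeat blind with 12 to 15 cells from at least six larvae per condition, alongside mutants lacking the driver, at matched calcium. Check whether March's saline had more calcium, since some mutants fail to compensate only in low calcium and can look rescued above it.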